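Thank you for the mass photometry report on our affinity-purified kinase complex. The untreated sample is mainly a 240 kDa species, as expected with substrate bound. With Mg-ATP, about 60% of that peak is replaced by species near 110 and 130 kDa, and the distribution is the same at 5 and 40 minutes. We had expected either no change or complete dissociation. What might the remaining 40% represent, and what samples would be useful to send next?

The remaining 40% is most likely a subpopulation that cannot phosphorylate or release its substrate, for example because the kinase lacks an activating phosphate or was damaged during purification. It could also be stalled with ADP still bound from an earlier phosphorylation, while the other 60% lost theirs during washing and accept ATP freely, although ADP release would have to be very slow. The main alternative is that phosphorylation only weakens binding, leaving an equilibrium between bound and free proteins. Less likely, a co-purifying phosphatase maintains a cycle of release and rebinding. The matching 5 and 40 minute results argue against a reaction that simply needs longer.

The most useful next sample is the ATP-treated complex, concentrated enough for us to measure at about 5, 15 and 50 nM after letting each dilution equilibrate. An equilibrium will shift towards the free proteins on dilution, whereas a resistant population will stay near 40%. Please include untreated material from the same preparation, since dilution alone may cause some dissociation.

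Alongside those, I would send one sample with magnesium alone and one with Mg-AMP-PNP, to test whether nucleotide binding is enough for release. Add one with Mg-ATP plus phosphatase inhibitors, where greater dissociation would point to a phosphatase, and one given fresh ATP after 40 minutes to exclude depletion. Use your original conditions, or 1 mM nucleotide and 5 mM MgCl2. About 20 µL of each at 0.5 to 1 µM should be ample, with a few millilitres of matching buffer, free of carrier protein and preferably detergent.

Also send a pair in 10 mM MgCl2, with and without 10 µM ADP, and we will add 100 µM ATP here. If ADP stalls the complex, preloading should enlarge the resistant fraction. Include any suspected regulator so we can see whether it restores release.

Mass photometry cannot resolve phosphorylation, so it is also worth separating the treated material by size exclusion and running the fractions on a Phos-tag gel. Unphosphorylated substrate in the surviving complex suggests inactive kinase, which may respond to its upstream activator or a fresh preparation. Partial phosphorylation would fit a stalled intermediate. Fully phosphorylated substrate means that catalysis worked but the product remains bound.

Check that fraction on an ordinary stained gel too, because a contaminant or a homodimer (about 220 or 260 kDa) could hide within the 240 kDa peak. If the two expected bands are not roughly equimolar, mass spectrometry would be my next step.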